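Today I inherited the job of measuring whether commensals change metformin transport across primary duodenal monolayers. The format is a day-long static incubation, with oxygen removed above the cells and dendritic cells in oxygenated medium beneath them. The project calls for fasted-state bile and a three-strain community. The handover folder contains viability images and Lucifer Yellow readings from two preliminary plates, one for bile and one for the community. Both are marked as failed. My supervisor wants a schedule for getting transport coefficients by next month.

A transport coefficient is useless if the drug goes through holes, so I first need a healthy baseline. My instinct is to dilute each ingredient until it passes. But nobody has put them together. Under apical hypoxia, bile and commensals can offset each other's damage, and reducing bile could let the bacteria overgrow. Those two failed plates may belong to a working model.

My first run will therefore contain the dendritic cells, intended inoculum and final oxygen arrangement. I will set up 0, 2, 4 and 8 mM bile salts, with one part phosphatidylcholine to four parts bile salt, both inoculated and sterile. Extra sterile wells at 0 and 4 mM in air will show what hypoxia contributes.

I need live/dead staining, because dead cells can keep a tidy actin pattern. I also need basal cytokines, viability qPCR for each strain, and Lucifer Yellow permeability: basal volume × basal concentration / (area × time × apical concentration).

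Only the wells containing both ingredients have to pass. Their reference is hypoxic wells containing neither, with margins taken from replicate variation. If one fails, I will verify its inoculation before blaming the dose. I will keep the passing dose closest to 4 mM, accepting a decline in sensitive strains unless the project needs them.

Then I can add metformin and apply the same equation, checking integrity alongside it. The comparison needs care, though. Simply omitting bacteria may leave bile killing the cells, which would make commensals appear to reduce absorption. If so, I will compare against intact wells lacking both and report the joint effect of bile and community.

Support for this protection is thin, and its cause is unsettled. I will schedule the pilot first and a confirmation for each donor before any transport runs, with a retest if the community or exposure changes.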